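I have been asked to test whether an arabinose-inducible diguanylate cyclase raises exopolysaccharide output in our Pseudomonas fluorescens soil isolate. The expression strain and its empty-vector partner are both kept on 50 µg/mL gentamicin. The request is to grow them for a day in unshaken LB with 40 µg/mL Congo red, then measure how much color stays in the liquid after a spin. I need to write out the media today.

My habit would be to add gentamicin everywhere, but it can precipitate Congo red, probably by charge pairing. I would record that sediment as polysaccharide binding. Putting the drug in the blank is no dependable fix, since it leaves less dissolved dye and cells may change the amount that drops out.

So gentamicin goes in the overnights only. I will pellet those, resuspend in plain LB, and inoculate at OD600 0.05 into LB with dye and arabinose. My no-dye cultures and no-cell tubes will also lack the antibiotic.

After incubation, I will break the mats, spin at 14,000 × g for five minutes, and read A490 against LB. Percent bound will be 100 × [1 − (sample − no-dye culture)/no-cell dye medium], adjusted for biomass if growth differs.

The precipitation is only described qualitatively, so I will first incubate and spin sterile dye medium with and without each additive, watching for red sediment or lost absorbance. I will also plate dispersed endpoint cultures with and without gentamicin. If the count ratio shows substantial or unequal plasmid loss, I will shorten the incubation.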